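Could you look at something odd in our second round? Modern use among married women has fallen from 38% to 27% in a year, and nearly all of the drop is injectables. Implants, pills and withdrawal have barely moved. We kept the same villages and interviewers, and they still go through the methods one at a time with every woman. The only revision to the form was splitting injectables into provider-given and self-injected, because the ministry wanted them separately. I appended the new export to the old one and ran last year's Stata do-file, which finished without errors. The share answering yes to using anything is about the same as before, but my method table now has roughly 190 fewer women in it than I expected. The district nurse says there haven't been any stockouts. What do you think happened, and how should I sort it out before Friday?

Almost certainly, last year's do-file doesn't recognise the two new injectable variables or codes. Appending leaves unmatched variables missing without an error, so those women still report using something but vanish from your method table.

In round two, list the women using something who have no method assigned, and inspect their raw answers. You should find your 190 or so. Build one injectable indicator from the old item in round one and either new item in round two, testing for ==1 because Stata treats missing as true. Check that no other codes shifted, rerun, and confirm round one still gives 38%. Add an assert that every user has a method.

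If the new fields are empty, download a fresh export and check the form's skip logic. Phone those women only if the answers were never recorded.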